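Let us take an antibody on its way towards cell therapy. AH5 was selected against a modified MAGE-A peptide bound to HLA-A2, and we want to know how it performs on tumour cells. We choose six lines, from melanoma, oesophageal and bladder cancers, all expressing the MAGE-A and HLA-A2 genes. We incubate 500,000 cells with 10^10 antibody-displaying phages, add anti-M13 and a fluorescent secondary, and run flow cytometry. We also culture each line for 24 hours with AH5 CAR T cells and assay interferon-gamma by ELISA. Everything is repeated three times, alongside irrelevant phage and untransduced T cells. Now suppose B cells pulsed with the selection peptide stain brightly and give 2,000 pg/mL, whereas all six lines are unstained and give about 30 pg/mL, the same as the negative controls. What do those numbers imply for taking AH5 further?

The pulsed B cells show that the phage binds and the CAR signals, but only against the modified peptide, loaded at a density probably far above anything a tumour displays. Tumour cells must make and present the native sequence themselves, and expressing both genes does not guarantee that.

One possibility is that the lines have defective processing or have lost surface HLA-A2. That happens in individual tumours, but it would have to affect all six lines, from three cancer types, severely enough to leave no response. That is unlikely. Phage staining could also miss a sparse target, but CAR T cells generally provide a more sensitive test, and 30 pg/mL is simply your background. A target too scarce to trigger them offers little therapeutic promise.

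The modification is the likelier explanation. AH5 may depend on the altered residue or the conformation it produces. Alternatively, the native peptide may be poorly generated or bind HLA-A2 too weakly to accumulate, poor binding being a common reason for modifying a peptide in the first place. Either would give this pattern across otherwise competent lines.

I would not advance AH5 as it stands. It recognises the selection complex but shows no useful recognition of these tumour cells. To decide what is salvageable, titrate native and modified peptides side by side on HLA-A2 cells, checking HLA stabilisation as well as AH5 recognition. If the native peptide loads but goes unrecognised, you need a different antibody. Before reselecting, confirm by HLA peptide mass spectrometry that tumours actually present that epitope.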